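A hasty reader would dismiss a prion blot whose bands had not moved after protease treatment, since the disease protein normally gets trimmed. Yet dried on steel it can survive untrimmed, possibly because attachment shields it, and still be infectious.

Root DNA invites a similar misjudgment. Soil-kit extracts with dreadful absorbance ratios can amplify fungal genes, because what absorbs ultraviolet light need not inhibit the diluted reaction. Both tests demand a credential that good material can lack.

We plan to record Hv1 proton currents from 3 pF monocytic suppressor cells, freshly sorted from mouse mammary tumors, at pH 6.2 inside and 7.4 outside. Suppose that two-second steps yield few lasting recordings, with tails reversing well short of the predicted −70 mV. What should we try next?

The credential here is reversal voltage. These cells often carry under 100 pA, so leak contaminates their tiny tails and pulls reversal toward zero. Like unmoved bands and poor ratios, that would condemn valid samples.

Unlike those cases, relaxing the rule is insufficient, because long steps also appear to harm the cells. Switch to two-second ramps from −60 to +150 mV. Subtract a leak line fitted to each sweep between −60 and −30 mV, and read near +145 mv. Instead of requiring reversal, confirm that acidifying the bath reversibly shrinks the current and raises its threshold. Finish with the reference blocker ClGBI, which at 200 µM should remove roughly three quarters.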